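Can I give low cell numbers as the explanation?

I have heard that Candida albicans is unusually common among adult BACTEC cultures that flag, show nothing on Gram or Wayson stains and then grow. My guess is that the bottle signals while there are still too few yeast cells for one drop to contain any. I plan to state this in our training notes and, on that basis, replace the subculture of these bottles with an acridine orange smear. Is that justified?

Best answer: You can state the pattern, but present your explanation only as a possibility. In adult BACTEC FX cultures, at least one C. albicans isolate in ten gets past both stains, and yeasts account for around half of everything recovered after two empty smears. The reason is unsettled. Sparse cells are plausible, but the miss rate alone does not demonstrate that. Avoid generalizing to all yeasts, too, since C. glabrata and C. parapsilosis seldom go unseen.

Nor can you drop the subculture. Acridine orange may reveal more yeasts, but no dye can show a cell that is absent from the drop.

Review a year or more of flagged cultures, sorting each species into visible on Gram, visible only on Wayson and visible on neither. Count both isolates and patient episodes. If C. albicans takes a larger share of the misses than of all positives across patients, acridine orange is the first addition to try, provided you have a fluorescence microscope.

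In the notes, write that two negative smears do not exclude candidemia, and require subculture and reincubation.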